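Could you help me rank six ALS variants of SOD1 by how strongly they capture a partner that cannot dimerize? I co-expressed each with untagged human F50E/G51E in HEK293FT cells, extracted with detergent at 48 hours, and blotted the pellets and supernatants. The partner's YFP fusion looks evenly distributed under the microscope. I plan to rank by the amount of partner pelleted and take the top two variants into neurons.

Before ranking, express untagged F50E/G51E alone, matching expression level, harvest time and detergent. Although nearly native when purified, it becomes about as insoluble as A4V after 48 hours of overexpression in these cells, so your ranking could reflect its own aggregation. Diffuse YFP fluorescence does not establish detergent solubility.

Divide pellet signal by supernatant signal, alongside wild-type and A4V standards. Rank by pelleting only if the partner's baseline is near wild type. Otherwise, compare ratios with and without each variant at 24 and 48 hours, and require separate evidence of association before choosing two.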